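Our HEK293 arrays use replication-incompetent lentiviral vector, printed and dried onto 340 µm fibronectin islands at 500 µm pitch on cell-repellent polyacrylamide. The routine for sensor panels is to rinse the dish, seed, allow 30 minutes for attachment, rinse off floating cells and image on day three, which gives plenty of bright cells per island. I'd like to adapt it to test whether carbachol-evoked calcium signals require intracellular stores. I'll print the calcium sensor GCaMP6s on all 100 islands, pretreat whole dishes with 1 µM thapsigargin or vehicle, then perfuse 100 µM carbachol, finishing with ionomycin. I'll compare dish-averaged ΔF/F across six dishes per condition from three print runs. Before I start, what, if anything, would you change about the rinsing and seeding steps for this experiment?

The measurement is the fractional change in GCaMP6s fluorescence, averaged over a dish. Rinsing and seeding matter if they remove that signal or make it differ between treatments for reasons unrelated to stores.

The first risk is that vector loosens during rinsing or seeding and transduces cells on other islands, or that transduced cells resettle elsewhere. In a sensor panel, this could put the wrong sensor at an address. Here every island carries the same construct and every island in a dish receives the same drug, so stray vector or cells still report the right thing. The vector cannot replicate, and the polyacrylamide discourages growth between islands.

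The opposite risk is that rinsing removes too much vector or too many cells. The routine already gives plenty of bright cells on day three. GCaMP6s is dim at rest, but that is a property of the sensor, and the final ionomycin addition should reveal cells that express it yet failed to answer carbachol.

Uneven seeding could also vary cell number and expression. However, ΔF/F largely divides out both, and seeding precedes treatment by three days, so it cannot depend on the drug. The remaining variation appears in the scatter among the six dishes per condition, which are correctly treated as the replicates.

Finally, a small response could reflect a raised baseline, since thapsigargin triggers store-operated calcium entry and could push the sensor towards saturation. That arises on the imaging day, and no change in seeding would affect it. The planned ionomycin step already shows whether the sensor had room to rise.

None of these risks calls for a different preparation. The rinse, seeding, 30-minute attachment and second rinse should be used unchanged.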